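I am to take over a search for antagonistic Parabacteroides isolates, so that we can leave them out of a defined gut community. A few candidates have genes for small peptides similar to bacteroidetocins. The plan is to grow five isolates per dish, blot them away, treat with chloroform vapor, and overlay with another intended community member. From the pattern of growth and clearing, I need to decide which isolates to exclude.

A quick exclusion list could remove a harmless isolate and leave the real antagonist in our community. Bacteroides producers of bacteroidetocin A or B often give irregular, sometimes distant clearing in blotted overlays. That is not established for my isolates, but their peptides look similar enough that I won't assign an odd patch by proximity.

Circling the spots before blotting and looking over each entire lawn will take only minutes. If I find a streak, I will hold off judging all five isolates in that dish, including any whose circle it crosses.

Then comes the deciding test. I will grow each of the five by itself in duplicate, and process a producer-free dish with exactly the same blotting, vapor treatment, and overlay.

Holes in the producer-free lawn will send me back to repair the procedure. If all the lawns are intact, I will log the streak as unconfirmed and exclude nobody over it. Plain compact zones get their normal reading. If stray inhibition recurs only with one isolate, that is the one I will leave out.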